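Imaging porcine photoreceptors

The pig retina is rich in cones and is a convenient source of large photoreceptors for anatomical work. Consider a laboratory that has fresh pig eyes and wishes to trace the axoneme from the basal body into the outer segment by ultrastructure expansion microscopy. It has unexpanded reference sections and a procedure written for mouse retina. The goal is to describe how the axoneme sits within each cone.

An expanded image records whatever structure survives fixation, denaturation and swelling. In dogs, the mouse fixation of 15 minutes in 4% paraformaldehyde spares cilia but leaves outer segments badly distorted. Fixing eyecups for 3 hours at 4%, followed by 24 hours at 2%, protects them better without detectably restricting expansion. For pigs, this is only a starting point. Process matched tissue both ways, retaining SDS denaturation for 90 minutes at 95°C. Choose by comparing rhodopsin and cone arrestin staining with unexpanded sections, and confirm roughly fourfold enlargement separately.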